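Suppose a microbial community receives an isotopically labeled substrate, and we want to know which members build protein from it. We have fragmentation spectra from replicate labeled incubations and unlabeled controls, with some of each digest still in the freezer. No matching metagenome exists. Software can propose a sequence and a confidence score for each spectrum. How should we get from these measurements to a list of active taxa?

Build the database only from predictions with Casanovo scores above 0.99. The reason follows from how spectra arise.

A peptide fragments incompletely, leaving stretches where several residue arrangements fit the same mass. The sequencer picks whichever suits the peaks, noise included. Across repeated spectra, one peptide thus acquires several false variants.

The search engine rewards agreement with those same peaks, so a variant can defeat the true sequence. Decoys had no such fitting and give no warning. Since only the winner is retained, rejecting it later recovers nothing. The variant must be absent when the search begins.

The net effect of a stricter cutoff is therefore the true peptides freed from competition minus the true peptides excluded, and this can be positive. The procedure follows.

1. Predict sequences from unlabeled or lightly labeled material, up to about 5% carbon-13, because heavy labeling defeats sequencing. Mix heavily labeled digests equally with unlabeled peptides before measuring them. Heavily labeled material alone will not work.
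2. Pool the predictions and apply the cutoff.
3. Search with cleavage disabled at a 1% false discovery rate, then quantify label with MetaProSIP.
4. Search afresh at several cutoffs and inspect reassigned spectra. Select the cutoff maximizing labeled peptides that occur in at least two samples and match plausible reference proteins.
5. Add tryptic peptides from an absent organism to the database. Estimate the false discovery proportion as E(1 + 1/r)/(T + E), where E and T count foreign and target identifications and r is the foreign-to-target database ratio. Aim near 1%. Near-correct variants escape this check, so also track the fraction matching no reference.
6. Assign taxa by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides each. Run similarity searches on unassigned or unexpected labeled peptides.

Rare members may be missed. Evidence is limited to defined or enriched communities with Casanovo 3.5 and MS-GF+, so step 4 matters especially with other software, poorer spectra or greater diversity.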